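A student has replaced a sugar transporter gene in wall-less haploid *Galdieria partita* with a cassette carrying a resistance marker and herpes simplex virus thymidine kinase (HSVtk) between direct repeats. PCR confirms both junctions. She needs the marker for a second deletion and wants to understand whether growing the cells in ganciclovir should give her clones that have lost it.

Start from how survivors arise. Rare recombination between the repeats removes HSVtk. The ratio of recombinants to carriers then grows roughly as exp[(r − c)t], where r and c are their net growth rates under the drug and t is time. Enrichment therefore requires c to fall well below r.

In *Cyanidiococcus*, ganciclovir barely lowers c, so that alga needs 10 µg/mL 5-fluoro-2′-deoxyuridine instead. Her cells are *Galdieria partita*, where ganciclovir does suppress carriers. She should apply it as usual, omit the selecting antibiotic, isolate survivors, and verify excision by PCR.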